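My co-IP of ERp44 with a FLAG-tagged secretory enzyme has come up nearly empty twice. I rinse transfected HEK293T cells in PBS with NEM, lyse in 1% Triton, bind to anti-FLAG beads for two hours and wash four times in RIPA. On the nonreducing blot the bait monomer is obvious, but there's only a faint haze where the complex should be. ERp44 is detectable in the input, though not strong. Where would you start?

I'd start by running the eluate reduced and blotting for ERp44. That haze may be your complex spread across several disulfide-linked species, which DTT would collapse into one band near 44 kDa. Include a no-bait control, and elute with FLAG peptide to avoid antibody heavy chain.

If it's still weak:

- RIPA may be stripping noncovalently bound ERp44. Compare three quick washes in 0.1% Triton, 150 mM NaCl.
- There may be too little complex. Use three to five times more lysate, or coexpress ERp44 tagged after its signal peptide, leaving the C-terminus intact. C29S makes a good negative control.
- The disulfide may be escaping. Use fresh 20 mM NEM in both the rinse and lysis buffer.

Failing that, crosslink cells with 1 mM DSP before lysis and run the eluate reduced.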